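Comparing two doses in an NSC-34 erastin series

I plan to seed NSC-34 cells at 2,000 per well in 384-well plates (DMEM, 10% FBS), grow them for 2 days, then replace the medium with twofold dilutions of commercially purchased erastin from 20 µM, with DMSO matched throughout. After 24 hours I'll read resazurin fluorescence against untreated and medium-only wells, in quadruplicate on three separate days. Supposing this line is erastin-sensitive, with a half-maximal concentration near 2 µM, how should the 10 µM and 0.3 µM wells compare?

I start by placing the doses on the curve: 10 µM is five times the midpoint, and 0.3 µM is about sevenfold below it. A Hill slope of one would give roughly 17% and 87% viability, and ferroptosis curves are often steeper.

Could the cells receive less erastin than intended? It is poorly soluble in water, and some may bind serum protein or plastic. But 10 µM from a DMSO stock is a normal working concentration in serum-containing medium, and a midpoint of 2 µM under these conditions already includes routine losses. The top of the series would need to lose around 80% more to bring the 10 µM wells back to the midpoint, which seems unlikely.

Next I consider the medium change. NSC-34 cells attach fairly loosely, so aspiration could remove some, while fresh medium supplies cystine and serum antioxidants. DMSO can also scavenge radicals, though weakly at a typical fraction of a percent. These influences are shared across the doses, so with gentle handling and the same medium change in the controls, they should not erase the contrast. Two days of growth may leave the wells fairly dense, which can blunt ferroptosis, but the assumed sensitivity accounts for that too.

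Finally, resazurin measures reducing activity, and erastin depletes glutathione, so stressed survivors might read slightly low. Dye reduction depends largely on NAD(P)H-linked enzymes, however, and ruptured cells lose that activity. With an ordinary incubation of a few hours, I expect the signal to follow survival well enough for doses this far apart.

The 10 µM wells should therefore be much less fluorescent, at roughly 0–20% of the untreated signal after blank subtraction, with mostly dead cells and dye that stays blue. The 0.3 µM wells should read roughly 85–100%, turn pinker and look much like the controls.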